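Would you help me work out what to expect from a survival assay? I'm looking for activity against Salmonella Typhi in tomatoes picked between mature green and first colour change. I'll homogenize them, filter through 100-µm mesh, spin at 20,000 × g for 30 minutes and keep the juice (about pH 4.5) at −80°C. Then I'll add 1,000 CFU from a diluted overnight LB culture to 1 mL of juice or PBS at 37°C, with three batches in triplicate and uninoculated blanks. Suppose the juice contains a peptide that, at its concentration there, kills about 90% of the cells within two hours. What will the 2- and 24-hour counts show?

The mesh, spin and freezer mainly remove debris and preserve soluble material. Any peptide lost to pulp or plastic is already accounted for, because the assumed killing applies at its concentration in the juice. The LB is diluted roughly a millionfold, so it contributes negligible food or protection, and PBS should keep the cells viable without much growth.

The juice also brings acid and, from green fruit, tomatine. Either would have to kill rapidly to obscure the peptide's effect. However, stationary-phase Salmonella generally tolerates pH 4.5 for two hours, citric and malic acids are relatively mild at that pH, and tomatine acts mainly on sterol-containing membranes, which Salmonella lacks. Acid may add stress over a day, so the PBS comparison demonstrates activity of the juice without identifying its cause.

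The juice also supplies sugars and plant proteases, so survivors could regrow if the peptide decayed. That would require both substantial loss of activity and recovery near the lower end of the organism's pH range for growth. A mere 1,000 cells will hardly deplete the peptide by binding, and continued killing at the initial rate would remove the last cell in roughly six to eight hours. Regrowth is possible but is the less likely outcome.

At two hours, expect roughly 100 CFU/mL in juice against about 1,000 in PBS. At 24 hours, the likeliest result is few or no colonies from juice, with PBS still in the hundreds to around a thousand and the blanks clear, although the later count depends on the peptide remaining active. Plate undiluted samples, since 100 µL will give only about ten colonies at two hours.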